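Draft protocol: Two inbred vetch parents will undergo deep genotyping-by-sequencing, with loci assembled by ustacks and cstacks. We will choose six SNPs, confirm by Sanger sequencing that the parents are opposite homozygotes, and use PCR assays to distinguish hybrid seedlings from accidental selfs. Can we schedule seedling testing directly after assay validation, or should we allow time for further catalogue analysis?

Comments: Reconciling separately built sets of loci can drop entries without any warning. In particular, cstacks can lose most shared tags in deep libraries, possibly because errors make them resemble repeats. That would matter if you needed dense markers or a count of shared loci.

It may well happen here, but your decision rests on six independently confirmed differences. A hybrid carries both parental alleles at those sites, however many other tags were omitted. No further catalogue work is needed.

1. Build the catalogue as drafted.
2. Confirm six SNPs and validate their assays.
3. Test the seedlings straight away, alongside both parents.
4. Keep those that carry both parental alleles.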